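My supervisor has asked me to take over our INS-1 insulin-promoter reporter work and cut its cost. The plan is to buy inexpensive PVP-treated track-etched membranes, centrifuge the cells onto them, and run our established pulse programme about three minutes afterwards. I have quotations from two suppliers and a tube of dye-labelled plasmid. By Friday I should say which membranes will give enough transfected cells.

Both quotations take it for granted that only the holes matter. Yet freshly spun INS-1 cells receive very little plasmid on PVP-treated polycarbonate, and leaving it bare or adding fibronectin is unlikely to save me. The probable trouble is that they don't stick fast enough to seal the pores.

So my budget must include atomic layer deposition of roughly 12 nm of alumina at 90 °C, on 200 nm pores at about 0.6% porosity. I expect that to matter far more than the supplier.

Before buying in bulk, I'll try samples with alumina as my positive control. Each gets 2,700 cells/mm², one minute at 200g, 0.2 mg/ml plasmid in water, and our programme at three minutes. An overnight attachment test would answer a different question.

I'll measure dye uptake immediately and look for clumping wherever it is poor. Then I'll reseed counted cells for 48-hour expression and absolute numbers, keeping untreated and pulse-only controls. Sealing is only an inferred explanation, and I won't promise an efficiency until I have measured one.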